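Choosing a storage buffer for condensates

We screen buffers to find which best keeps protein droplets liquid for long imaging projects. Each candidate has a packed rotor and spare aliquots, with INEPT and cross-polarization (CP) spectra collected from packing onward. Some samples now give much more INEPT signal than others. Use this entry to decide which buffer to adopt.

1. Do not rank buffers by raw INEPT area. Aging droplets can give stronger, sharper signals despite accumulating solid, probably because their remaining liquid protein tumbles faster. The apparent winner could hold the most solid.
2. Compare CP growth separately, per amount of protein and under matched settings. Do not subtract the first spectrum as a blank, because solid can form within hours.
3. Continue measuring after CP flattens, because INEPT may still rise and reorder the candidates.
4. Measure proton and carbon transverse relaxation times at each session. Divide INEPT area by exp(−tH/T2H − tC/T2C), with tH and tC the total transfer delays, to separate amount from motion approximately.
5. Examine the spares by microscopy and supernatant gels, because dissolution and proteolysis also sharpen lines.
6. Choose the buffer with low CP and the best retained corrected area. Treat differences of about 10% as ties, since sessions vary that much.

Evidence for the late rise is limited and varies among labs, so check each buffer by comparing its raw and corrected curves.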